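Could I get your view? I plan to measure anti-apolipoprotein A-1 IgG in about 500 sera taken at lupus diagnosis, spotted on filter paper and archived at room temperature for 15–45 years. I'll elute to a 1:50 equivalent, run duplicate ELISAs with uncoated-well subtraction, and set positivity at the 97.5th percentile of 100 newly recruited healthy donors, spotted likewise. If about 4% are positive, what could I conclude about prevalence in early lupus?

Very little, I'm afraid. The true prevalence could be much higher than 4%, and you couldn't conclude that these antibodies are uncommon in early lupus.

My first thought is whether the IgG has survived. In frozen serum I'd be fairly relaxed, even after decades. Dried on paper at room temperature, though, it oxidises, aggregates and becomes progressively harder to elute, and over 15–45 years I'd expect substantial loss of recoverable binding activity. Your nominal 1:50 eluate could behave like a far greater dilution.

Would the controls share that loss? They share the paper, but their spots are new, so you'd be judging faded patient signals against a cutoff from intact antibody. That pushes true positives below the line. Subtracting uncoated wells deals with nonspecific sticking but restores nothing. And your cutoff makes about 2.5% of healthy people positive by definition, with plenty of uncertainty from only 100 donors, so 4% isn't even clearly above background.

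Before using up the archive, I'd pilot spots across the age range, measuring total IgG and a common antibody such as anti-tetanus. Normalising to IgG might help with poor elution, though it wouldn't necessarily correct lost binding. Better still would be frozen aliquots from some of the same bleeds, or healthy spots stored equally long under the same conditions. If none of those exist, I'd estimate prevalence from frozen or fresh sera taken at diagnosis.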